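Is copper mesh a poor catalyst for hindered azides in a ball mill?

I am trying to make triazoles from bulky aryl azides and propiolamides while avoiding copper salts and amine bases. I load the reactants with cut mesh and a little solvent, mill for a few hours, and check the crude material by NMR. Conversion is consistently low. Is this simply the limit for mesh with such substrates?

Most people judge mesh from a short run with no reductant, and that can underestimate it severalfold. The metal does need oxidizing to reach Cu(I), but sodium ascorbate can still help, perhaps by freeing Cu(I) from surface oxides and keeping it reduced. That explanation is unproven. The changes that matter most are adding ascorbate and allowing 6–8 hours.

1. Establish that your azide is stable to heat and impact. Remove all sodium azide, which gives explosive products with copper or dichloromethane.
2. Wash the mesh in 1 M HCl, then water, then acetone. Dry it and cut 5 mm squares.
3. Put about 0.025 mmol of alkyne in a 1.5 mL steel jar with five 3 mm balls. Add 1.5 equivalents of azide, 1.0 equivalent of sodium ascorbate, and mesh weighing eight times as much as the alkyne.
4. Add about 0.23 µL of dichloromethane for each milligram of solids, mesh included. If you need neat conditions, test them separately.
5. Prepare a matching jar without ascorbate.
6. Mill both at 30 Hz. Determine conversion by NMR with an internal standard at 3, 6 and 8 hours, and carry on while it increases.
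7. Inspect the copper. Etching is a qualitative sign of activation, whereas fragmentation alone is not.
8. Rinse the jar out with dichloromethane, wash with 1 M HCl, water and brine, and purify by chromatography.

If you compare mesh with a copper salt, use equal milling times. A higher yield from a longer run does not show a faster catalyst.

This advice rests on very few substrates at milligram scale, apparently unreplicated, so rely on your own control. The copper loading has not been optimized, and smaller substrates or copper jars may need neither the additive nor the extra hours. Larger batches are untested, so scale up gradually in a bigger, shielded jar and repeat the time course.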